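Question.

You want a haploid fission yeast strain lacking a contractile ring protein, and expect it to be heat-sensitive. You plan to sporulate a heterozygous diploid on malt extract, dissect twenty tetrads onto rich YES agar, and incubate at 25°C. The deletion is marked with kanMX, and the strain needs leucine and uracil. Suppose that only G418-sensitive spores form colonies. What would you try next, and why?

Model answer. The plan makes allowance for a weak mutant through temperature alone, taking the richest food to be the kindest. Yet the temperature that a mutant tolerates can shift with its medium, so failure on one recipe leaves viability undecided. In W303 budding yeast, spores lacking the cytokinesis gene HOF1 die on rich agar at 25°C, while most form colonies on synthetic glucose agar.

Here YES is the only recipe tried, so a recoverable mutant might be written off as inviable. This is just a suspicion, since the budding yeast evidence concerns one gene in one background and has no known mechanism.

To test it, divide tetrads from one sporulation between YES and a defined glucose medium, such as EMM with leucine and uracil. Incubate each at 25°C and at a cooler temperature, such as 20°C. Omit G418 so that wild-type sisters can grow, and allow time for small colonies. For each condition, divide mutant colonies by wild-type colonies, looking for a ratio near one. Adopt the best condition, and if that is the defined medium, use it for patching and growing freezer stocks too.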